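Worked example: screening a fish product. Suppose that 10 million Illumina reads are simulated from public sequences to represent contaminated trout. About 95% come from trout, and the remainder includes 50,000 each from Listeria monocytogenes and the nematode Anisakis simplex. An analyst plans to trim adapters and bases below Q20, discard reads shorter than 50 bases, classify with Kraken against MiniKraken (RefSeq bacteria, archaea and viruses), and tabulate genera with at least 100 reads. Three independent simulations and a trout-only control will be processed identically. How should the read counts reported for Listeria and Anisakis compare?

Both organisms contribute 50,000 reads, or 0.5% of the total, and trimming should remove a similar small fraction from each. They therefore reach the classifier in about equal numbers.

What happens next depends on the database. Kraken breaks each read into short sequences called k-mers and looks for exact matches among its references. It can only assign a read to a taxon represented there, and this MiniKraken database contains bacteria, archaea and viruses.

Listeria monocytogenes is well represented among RefSeq bacteria. MiniKraken keeps only a subset of k-mers, so some reads will be missed, and others will be assigned above genus level. Even so, a large share should be placed within Listeria, far exceeding the 100-read threshold.

Anisakis simplex is an animal, so it has no entry in this database. Its reads will mostly be left unclassified, along with nearly all the trout reads. A few may match microbial references spuriously, but none can be labelled Anisakis. Lowering the threshold or sequencing more deeply would not help.

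The replicates and control would not flag the omission. All three simulations would agree because they use the same database, and the trout-only control would show no Anisakis, just as the contaminated samples do. To screen for the parasite, the analyst needs a database that includes Anisakis and related nematodes, ideally with trout as well, or a separate alignment against Anisakis references.

As planned, the table should show Listeria with roughly tens of thousands of reads, somewhat below the 50,000 supplied, and no Anisakis at all. That absence would be a false negative caused by the choice of database.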